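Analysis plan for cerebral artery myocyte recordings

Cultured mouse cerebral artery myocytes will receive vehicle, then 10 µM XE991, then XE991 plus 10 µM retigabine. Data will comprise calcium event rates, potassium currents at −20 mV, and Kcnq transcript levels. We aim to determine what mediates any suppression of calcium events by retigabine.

We will quantify block before assigning a mechanism. At this dose, Kv7.5-containing channels retain around half their current and can rebound above baseline with retigabine, whereas Kv7.4 scarcely recovers. Continued suppression alone will therefore not count as off-target evidence.

We will identify the dominant transcripts and use Kv7 currents in vehicle (Iv), blocker (Ix), and both drugs (Ir) to report the residual fraction, Ix/Iv, and recovery, (Ir − Ix)/(Iv − Ix). Because the literature is divided, these measurements will govern interpretation. Recovery approaching or exceeding one will support Kv7 involvement. Suppression despite verified near-complete block will implicate another target.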